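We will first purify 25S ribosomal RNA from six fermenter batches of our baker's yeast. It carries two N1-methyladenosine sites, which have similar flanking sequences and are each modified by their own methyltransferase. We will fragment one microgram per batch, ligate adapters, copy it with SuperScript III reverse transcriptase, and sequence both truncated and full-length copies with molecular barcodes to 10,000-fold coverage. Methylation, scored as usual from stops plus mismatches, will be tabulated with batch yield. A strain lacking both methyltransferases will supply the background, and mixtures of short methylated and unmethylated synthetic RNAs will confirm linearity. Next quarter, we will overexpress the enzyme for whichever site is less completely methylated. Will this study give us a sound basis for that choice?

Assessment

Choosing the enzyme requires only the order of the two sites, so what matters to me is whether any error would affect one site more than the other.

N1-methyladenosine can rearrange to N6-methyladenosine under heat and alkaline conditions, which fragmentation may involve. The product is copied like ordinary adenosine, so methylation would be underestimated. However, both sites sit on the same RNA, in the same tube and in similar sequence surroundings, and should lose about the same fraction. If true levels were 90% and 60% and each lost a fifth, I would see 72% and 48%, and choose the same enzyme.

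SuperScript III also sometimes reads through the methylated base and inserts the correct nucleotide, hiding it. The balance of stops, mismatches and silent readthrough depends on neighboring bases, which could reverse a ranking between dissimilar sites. Can I turn that around and say that similar flanks guarantee similar detection? Only if nothing else influences the enzyme, and the plan never tests that. Background subtraction fixes the zero point, while the synthetic mixtures show proportionality on artificial templates. What a fully methylated molecule would score at each real site remains unknown, so a reading of 40% could mean either sparse methylation or frequent silent bypass.

I could not predict from the set-up how far the two sites might diverge. What has been found experimentally is that similar-looking ribosomal sites can yield quite unequal signals at the same occupancy. Support for this is narrow and offers no correction factor, with local folding just one possible explanation. Comparing one batch's scores against a direct chemical measurement would show whether it affects you.

The study alone is therefore not a sound basis, and I am fairly sure of that. Purify a separate fragment containing each site, measure occupancy by liquid chromatography and mass spectrometry with a labeled internal standard, and overexpress an enzyme only if its site is convincingly lower.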